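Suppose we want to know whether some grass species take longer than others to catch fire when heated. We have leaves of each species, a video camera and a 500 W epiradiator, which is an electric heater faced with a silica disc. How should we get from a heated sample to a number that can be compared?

Most people would first drop the leaves on the disc. Yet delay is flame time minus placement time, and informal observation shows that grass ignites there instantly. Every subtraction therefore gives about zero, whatever the species.

The two events must be separated, and raising the leaves achieves this. Support 0.2 g of 2-cm segments on 2-mm wire mesh, 1 cm above the disc, with the empty mesh at 370–400 °C. South African grasses then take roughly one to four seconds, depending on species. Film at 25 frames per second, and compare delays calculated as frames from placement to flame divided by 25.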